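Dear student,

Anyone running an immunoblot expects a protein at its predicted mass. But claudin-23 from colon cells can sit several times higher, probably because it stays in complexes. Dismiss high bands, and you declare a protein missing while looking straight at it.

Pharmacologists similarly expect excess drug to stop a light-activated analogue from tagging its binding site. With weak, greasy drugs, a true site may stay tagged, possibly because the analogue grips harder. In each case, failing a customary test is mistaken for not existing.

Now consider your project.

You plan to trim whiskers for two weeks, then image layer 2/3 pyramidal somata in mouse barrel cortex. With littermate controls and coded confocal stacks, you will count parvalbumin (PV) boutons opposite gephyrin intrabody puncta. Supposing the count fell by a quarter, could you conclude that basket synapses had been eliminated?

Gephyrin is your predicted mass, or your blocked label, and a synapse with little of it is the overlooked band or site. If trimming only thinned the scaffold, surviving synapses would drop out of your count. You could claim fewer gephyrin-positive contacts, but not elimination.

Even normally, about 20–35% of verified inhibitory synapses on these somata can show no gephyrin, and your method can leave about 60% of apposed PV boutons unmarked, though some belong to neighbours. Small boutons suffer most. The literature is divided, so check your own material.

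Please add VGAT and GABA-A receptor α1. Count PV-positive, VGAT-positive boutons with receptor facing the soma, validate distances with shifted channels, and record gephyrin last. Confirm some negatives ultrastructurally. True elimination should lower the receptor-confirmed count, whereas scaffold loss alone should lower only the gephyrin-positive fraction.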